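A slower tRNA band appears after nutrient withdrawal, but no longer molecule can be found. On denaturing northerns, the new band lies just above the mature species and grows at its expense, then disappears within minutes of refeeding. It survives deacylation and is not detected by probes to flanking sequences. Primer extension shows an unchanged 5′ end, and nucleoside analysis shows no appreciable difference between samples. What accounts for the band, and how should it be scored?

The band is most likely mature tRNA that has lost its 3′ CCA, the one part these tests have not examined directly. A slower band need not be a longer molecule. The possibilities are:

1. The CCA end is trimmed and repaired on refeeding. In starved Trypanosoma brucei, CCA-less tRNA-Thr runs just above the intact form on 8% polyacrylamide/7 M urea, possibly because of residual folding. For other tRNAs, organisms or gels, the direction has to be tested.
2. A short untemplated tail is added, which flanking probes would miss.
3. The tRNA adopts a stable conformer, or carries a modification that is lost during digestion or diluted out in bulk nucleoside analysis.

Treat deacylated RNA with CCA-adding enzyme, CTP and ATP, which should move a trimmed band down to the mature position. A hot urea gel containing 30 to 40% formamide can reveal retardation by structure, but cannot identify the end. Then excise both bands, deacylate, remove terminal phosphates, ligate a 3′ adapter that does not require CCA, and sequence. If reverse transcription fails, size a short 3′ fragment released by RNase H. Identical ends would justify mass spectrometry of the purified tRNA.

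Meanwhile, score it as a starvation-induced slower form, reporting upper signal divided by the sum of both bands, with a probe to the tRNA body and excluding any tRNA halves. Call this the trimmed fraction only once the end test, sequencing and time course agree. Use that sum, normalised to a loading control, for abundance. The band should not be counted as precursor or charged tRNA, and if the CCA proves incomplete, it should be excluded from the chargeable pool.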